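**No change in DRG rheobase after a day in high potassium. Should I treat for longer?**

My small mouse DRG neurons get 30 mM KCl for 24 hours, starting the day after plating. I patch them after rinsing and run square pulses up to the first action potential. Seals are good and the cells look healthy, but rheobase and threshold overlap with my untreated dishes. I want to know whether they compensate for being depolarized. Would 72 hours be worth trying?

**Best answer**

Stepping up to the first spike is standard, but it can miss this adaptation. The pulse's fast edge probably beats sodium channel inactivation, letting even a weakened cell fire once. Change your stimulus before extending the treatment.

Work within an hour of rinsing and keep cells at −60 mV. Start with ramps, always 1 s long, ending 10 pA higher each sweep until you get dependable spiking or hit 1 nA. Most controls should fire before then. Afterward, get rheobase from 1 s steps in that cell and count spikes at 1×, 2×, 3× and 4×. Watch for treated cells that still fire just once at 4×.

Your key numbers are ramp rheobase and how many cells respond to ramps (use Fisher's exact test). Don't be alarmed if around half the treated cells ignore ramps. If steps still fire them, keep them, censored at 1 nA, and show a responders-only comparison alongside.

Finally, see whether a day back in ordinary medium reverses the change, using equally old controls.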